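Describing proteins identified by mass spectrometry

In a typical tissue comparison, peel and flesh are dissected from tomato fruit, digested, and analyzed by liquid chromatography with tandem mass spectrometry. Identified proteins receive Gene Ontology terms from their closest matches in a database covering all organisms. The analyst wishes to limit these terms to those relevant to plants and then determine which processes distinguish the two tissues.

Avoid deleting whole branches under taxon-restricted terms. Some functions curated in plants sit beneath, or regulate, processes marked as non-plant, and they would vanish whichever instrument identified the proteins.

Define the acceptable vocabulary as all experimentally supported green plant terms plus their ancestors. Judge each clash with a constraint by its supporting annotations, keeping authentic plant biology and rebuilding the ancestors after any rejection. Convert other predictions to their nearest acceptable ancestors along all upward routes, treating these as provisional. Apply the same conversion to the background proteins before testing enrichment.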